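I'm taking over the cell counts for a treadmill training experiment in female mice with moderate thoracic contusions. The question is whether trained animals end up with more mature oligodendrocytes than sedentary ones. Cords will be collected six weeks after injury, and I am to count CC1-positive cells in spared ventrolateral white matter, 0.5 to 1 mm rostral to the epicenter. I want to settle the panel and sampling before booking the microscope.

Could anything here put the wrong cells in my count? CC1 staining does show up in neurons after this kind of contusion, at this very distance, but that finding concerns grey matter one day after injury. My fields are in spared white matter at six weeks. Neuronal cell bodies are nearly absent there, so whatever produces that signal, it won't add neurons to my totals. CC1 is a suitable marker, and I have no reason to expand the panel.

What remains is ordinary counting practice. I'll have the slides coded, stain trained and sedentary animals in the same batches, and include our normal no-primary slide. I'll trace the spared ventrolateral white matter by one rule throughout, then sample evenly spaced sections from a random start with fixed imaging settings.

Each CC1-positive body with a DAPI nucleus will count once. I'll record the spared area as well as density, since the groups could differ in how much tissue remains, and treat each mouse as one observation. I'll book the microscope and go ahead with CC1 and DAPI.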